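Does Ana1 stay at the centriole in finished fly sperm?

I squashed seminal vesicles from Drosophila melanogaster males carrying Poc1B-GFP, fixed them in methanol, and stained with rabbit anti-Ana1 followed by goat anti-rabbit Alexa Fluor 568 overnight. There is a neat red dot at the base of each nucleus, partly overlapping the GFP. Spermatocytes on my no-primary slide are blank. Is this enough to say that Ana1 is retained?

Best answer: Not yet, because your secondary could make that dot by itself. Most goat and donkey IgG conjugates bind at or beside the centriole of mature fly sperm with no primary present. That signal partly overlaps real centriole markers, and spermatocytes can stay blank, so neither of your checks excludes it. Another ordinary secondary will probably do the same.

Repeat the stain with an anti-rabbit alpaca VHH nanobody or chicken IgY conjugate. Incubate overnight at 4 °C, wash three times for five minutes in PBS with 0.1% Triton X-100, then three times in PBS.

Above all, put that secondary alone on mature sperm, with identical incubation and imaging settings. Use a reagent and dilution that leave the nuclear base blank. Few VHH and IgY conjugates have been checked, so yours needs this test.

Your rabbit primary is also IgG and might stick, so include nonimmune rabbit IgG at the same concentration. If the dot appears only with anti-Ana1, confirm it with fluorescently tagged Ana1 or sperm lacking the protein.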